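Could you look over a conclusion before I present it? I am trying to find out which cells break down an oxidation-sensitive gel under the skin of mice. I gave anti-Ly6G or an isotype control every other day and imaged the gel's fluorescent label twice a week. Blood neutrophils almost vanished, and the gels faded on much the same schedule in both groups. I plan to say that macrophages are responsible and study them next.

For now, call the neutrophils' role unresolved. A few that escape the antibody can keep entering the gel and may supply all the oxidant needed.

Disable that supply by comparing gp91phox-deficient mice with controls of the same sex and background. Separately, irradiate normal mice, transplant stem cells, and count implant neutrophils while the signal holds and as it starts falling. If the oxidase defect blocks breakdown, and breakdown resumes after irradiation as neutrophils return, the evidence supports a key role for functional neutrophils. Both tests affect other cells, so macrophages remain possible contributors.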